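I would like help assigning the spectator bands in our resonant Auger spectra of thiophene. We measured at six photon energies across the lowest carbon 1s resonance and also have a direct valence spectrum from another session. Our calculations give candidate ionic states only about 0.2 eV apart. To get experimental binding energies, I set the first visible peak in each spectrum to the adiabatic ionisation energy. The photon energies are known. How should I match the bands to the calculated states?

Rebuild the energy scale before matching anything, because its error could equal the gap between your candidates. Nuclear motion during the core-excited state reshapes vibrational envelopes, so your first visible peak may be a vibrationally excited level. Calling it the origin lowers every binding energy, probably by one to a few tenths of an eV.

Calibrate the direct spectrum on its origin. At matched resolution, overlay each isolated one-hole band on its direct counterpart at all six energies, letting height and offset vary. Choose the measurable band whose shape changes least and which keeps a recognisable peak, even if it is broader than the first band. Read that peak's binding energy, BE_ref, from the direct spectrum, and its position, KE_ref, from each resonant spectrum. Add Δ = (hν − BE_ref) − KE_ref to each kinetic energy axis, then recompute the spectator energies as hν − KE.

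At fixed analyser settings, Δ should not follow the absorption profile. Now compare with theory, leaving an assignment open wherever the combined experimental and computational uncertainty covers both candidates.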